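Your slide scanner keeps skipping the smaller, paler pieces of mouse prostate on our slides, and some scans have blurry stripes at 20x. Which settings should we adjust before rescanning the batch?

Adjust tissue detection and focus point placement first. For the skipped pieces, increase detection sensitivity and reduce the minimum tissue size so that fragments aren't rejected as dust. Check the preview and draw around anything still missed.

Blurry stripes usually mean a poor focus map. Add focus points, with several on each piece, placed on epithelium and away from empty lumens, folds and debris. Clean the coverslips and check that the slides are dry and seated flat. For uneven sections, try three to five focal planes about 1 to 2 µm apart, if available.

Test three of the worst slides, then save the profile for the batch. If stripes recur at the same position on different slides, run calibration and request a service if they persist.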